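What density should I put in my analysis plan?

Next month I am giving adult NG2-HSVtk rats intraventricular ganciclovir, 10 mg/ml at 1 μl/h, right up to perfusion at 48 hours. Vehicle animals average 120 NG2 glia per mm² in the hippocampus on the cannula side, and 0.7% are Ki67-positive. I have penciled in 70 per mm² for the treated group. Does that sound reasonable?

Best answer: Multiply your control density by less than 0.01, which gives about one cell per mm² or fewer. Even at 24 hours, expect only around 120 × 0.15 = 18.

Your Ki67 figure stops applying once killing begins. Survivors divide to fill vacancies, and with 240 μg arriving daily, that seems to make practically all of them susceptible within two days. An intermediate guess like 70 misses this feedback.

Experience varies between labs, so check a pilot with NG2/Olig2 double staining, adding BrdU during infusion to look for recruitment.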